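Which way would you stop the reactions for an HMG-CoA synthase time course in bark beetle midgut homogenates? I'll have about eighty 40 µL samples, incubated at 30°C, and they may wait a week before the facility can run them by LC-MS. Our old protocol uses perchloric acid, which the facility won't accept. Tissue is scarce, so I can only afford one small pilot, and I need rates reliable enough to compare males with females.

I'd stop each 40 µL with 160 µL of ice-cold 1:1 acetonitrile and methanol containing 0.1 M formic acid and internal standard, ideally labelled HMG-CoA. This precipitates protein, and mild acidity protects the thioester. Spin cold and store the supernatants at -80°C. Have the facility approve the solvent and dilute or dry it before injection.

Use pooled tissue for the pilot, sampling at 0, 2, 5, 10 and 20 minutes to find the linear range. Split the extracts to compare immediate analysis with a week's storage. Also incubate HMG-CoA with homogenate, because lyase activity could lower your apparent rates. If recovery is poor, try 2.5% final sulfosalicylic acid, facility permitting.

Quench time zeros before adding substrate, normalise to protein, and randomise the sexes across assay and injection order.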